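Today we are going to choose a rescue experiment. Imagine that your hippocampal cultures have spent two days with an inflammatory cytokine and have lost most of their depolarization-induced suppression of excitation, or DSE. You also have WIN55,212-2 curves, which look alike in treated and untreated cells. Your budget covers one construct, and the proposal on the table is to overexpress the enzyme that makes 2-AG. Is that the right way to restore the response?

That choice assumes the terminals can still hear the message, and you haven't established that. WIN is a high-efficacy agonist. It probably needs only a small share of the CB1 receptors, and its curve, EC50 included, can survive a loss of function that almost silences DSE. Partial agonists need most of the receptors, so they falter sooner.

Your first two steps matter most. First, give 2-AG itself to treated and control sister cultures, which takes synthesis out of the question. Begin around 0.1 to 10 micromolar, expect a control EC50 of roughly half a micromolar, and adjust until both curves level off. Second, give THC at 0.01 to 1 micromolar. Stimulate once every ten seconds, because going faster weakens inhibition by partial agonists.

Third, run WIN at that same pace. Fourth, divide the amplitude in drug by the baseline amplitude, subtract that from one, and multiply by a hundred. Fit logistic curves and compare their midpoints and ceilings. When responses are too small to fit, use two-way ANOVA over the shared concentrations.

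Fifth, if 2-AG underperforms, try a submaximal dose again with 1 micromolar JZL184 to stop its breakdown. Longer-lasting DSE tells you the blocker works, and a surviving deficit argues against accelerated degradation. Sixth, ask whether other Gi/o-coupled receptors suffer too. Probe adenosine A1 with the partial agonist capadenoson at 30 nanomolar and the full agonist cyclopentyladenosine at 10 nanomolar.

Now choose your construct. If all three cannabinoids behave normally, supply is a sensible target. If 2-AG and THC are weak, aim at CB1 signaling, although you haven't shown that receptors are fewer. Examine inhibitory synapses separately, since they can carry far more CB1 and may escape.

The evidence for this masking is slim and labs differ, so confirm it in your own dishes before ordering anything.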